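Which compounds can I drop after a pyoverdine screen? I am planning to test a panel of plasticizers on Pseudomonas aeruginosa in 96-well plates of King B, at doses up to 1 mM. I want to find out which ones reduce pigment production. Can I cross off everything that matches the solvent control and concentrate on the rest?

Crossing off plate negatives is customary, but it can discard strongly active compounds. In one strain at least, some plasticizers with no visible effect in King B plates lower pyoverdine by around 20–80% at 1 mM in M9 succinate flasks.

Regrow your negatives at 1 mM in M9 succinate, shaking 5 mL in a 50 mL Erlenmeyer flask. Swapping only the medium may not suffice. Compare supernatant A405 divided by culture A580 against matched solvent controls, with cell-free compound blanks. Keep each compound on your list until it has had that test.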